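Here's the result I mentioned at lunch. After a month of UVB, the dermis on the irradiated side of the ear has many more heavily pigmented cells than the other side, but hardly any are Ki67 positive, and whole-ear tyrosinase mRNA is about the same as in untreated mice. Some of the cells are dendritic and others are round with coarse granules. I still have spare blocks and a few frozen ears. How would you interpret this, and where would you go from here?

You may have a changed distribution of pigment with little net gain. In black mice, repeated UVB can raise dermal melanin on the exposed side while lowering it on the shaded side, so comparing sides exaggerates the increase. That would fit your Ki67 and tyrosinase results, but needs checking in your mice and wouldn't prove that anything crosses the cartilage.

The dendritic cells are probably melanocytes and the round, coarsely granular ones melanophages (macrophages that have eaten melanin), though shape alone won't settle it.

More pigmented cells needn't mean more melanocytes, because previously pale cells may just have become visible. Real expansion remains possible, since Ki67 at one month would miss an early burst. The flat tyrosinase result says little, as whole-ear RNA can hide one-sided or opposing changes and the enzyme is heavily regulated after transcription.

I'd go in this order:

1. Measure dermal melanin area per millimeter of cartilage, comparing each side and their sum with matched untreated ears, ideally sham-irradiated. Claim a net gain only if the sum rises. Opposite changes with a steady sum indicate an altered distribution.

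2. Identify the cells in your spare blocks by co-staining for SOX10 and F4/80, with TRP-1 or DCT on adjacent sections. Nuclear SOX10 is the most useful because macrophages can ingest melanosomal proteins, but exclude Schwann cells along nerves. Use a red chromogen for single stains, or fluorescence with a matching brightfield image. If you need to bleach, photograph the pigment first.

3. Count each population blind, per millimeter of cartilage, on both sides and in untreated ears, treating each mouse as one replicate. More SOX10 cells in total than in untreated ears supports expansion, unchanged numbers with more total pigment suggests activation, and pigmented F4/80 cells indicate uptake.

4. Check that Ki67 stains basal keratinocytes in the same sections and that melanin isn't hiding positive nuclei, then pair it with SOX10.

5. Use the frozen ears for DOPA staining on cryosections, alongside a no-DOPA control, to locate active tyrosinase. Save the rest for RNA from separated dorsal and ventral halves, checking for PCR inhibition by melanin.

If total melanocyte numbers really are up, run a new cohort with EdU during the first two weeks, collecting ears at about days 3, 7, 14 and 28 to catch earlier division. If the extra cells are mostly macrophages, look at those early times for melanocyte damage or epidermal pigment dropping into the dermis.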